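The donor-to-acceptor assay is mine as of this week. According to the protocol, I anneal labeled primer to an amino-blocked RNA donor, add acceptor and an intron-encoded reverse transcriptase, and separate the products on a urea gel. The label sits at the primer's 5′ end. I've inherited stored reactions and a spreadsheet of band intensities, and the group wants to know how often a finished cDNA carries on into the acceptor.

Above all, I must sequence the longer bands, using amplification that works whether or not acceptor is present. The spreadsheet can't tell me what they contain. Despite the block, the enzyme may land on a second donor's end or partway along it, and loose primer may begin directly at a template end. Either could mimic the intended product's size.

I'll split each region's intensity according to its reads. Properly primed, finished donor copies that continue into acceptor go in both numerator and denominator. Such copies without acceptor go only in the denominator. Everything else is dropped. Then I'll add the finished, unswitched band, with its non-templated extensions, to the denominator and express the ratio as a percentage.

I'll aim for about 100 independent reads per region, enough for roughly ten-point precision.

The evidence for mixed bands rests on one enzyme, and amplification could bias my shares. I'll therefore see whether a lane without acceptor tells roughly the same story. If both show negligible side products, I can trust intensities under these conditions.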